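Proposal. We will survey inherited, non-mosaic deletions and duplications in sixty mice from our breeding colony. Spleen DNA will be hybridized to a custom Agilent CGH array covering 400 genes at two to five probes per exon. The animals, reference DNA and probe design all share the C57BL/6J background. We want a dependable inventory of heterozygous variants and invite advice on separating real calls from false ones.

Review. Strain differences in probe binding are the usual objection, but the shared background answers it.

My concern is that targets of very unequal size may be judged by one pass mark. Criteria that suit textbook positives tend to exclude an entire class of less typical ones. In veterinary bacteriology, a Campylobacter subspecies is traditionally recognised by failure to grow on 1% glycine, so its more tolerant strains get the wrong name.

Your atypical positives would be single-exon variants. In human work, these often only just clear ADM-2 threshold 6, while extended, shallow artifacts accumulate scores above 8. Choosing 8 can remove half the real calls and barely improve precision. I suspect it would make your colony look misleadingly uniform.

Please specify threshold 6, Fuzzy Zero off, a two-probe minimum and an absolute mean log2 ratio above 0.3. Then require a third of each interval's probes, and two in three-probe calls, to reach +0.5 or −0.8. Include visual review of all profiles and qPCR confirmation. Since these cutoffs come from human samples, test them on known small mouse variants, and relax them if those show compressed ratios.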